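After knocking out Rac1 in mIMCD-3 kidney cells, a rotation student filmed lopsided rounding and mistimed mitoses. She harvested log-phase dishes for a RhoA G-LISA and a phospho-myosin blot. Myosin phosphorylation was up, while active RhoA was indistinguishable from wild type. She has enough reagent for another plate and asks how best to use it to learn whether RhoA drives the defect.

The usual next move is to serum-starve the cells to lower the background. Here that would remove the cells most worth measuring. Rac1 loss can elevate RhoA in G2 alone, a signal already diluted in log-phase dishes, and starvation depletes G2 further.

She should keep serum constant and divide the plate among asynchronous, G1/S and G2 samples of both genotypes, from three independent experiments. A double block with 2 mM thymidine supplies G1/S cells, and roughly 9 µM RO-3306 for 16–20 hours supplies G2 cells. Before spending reagent, she should verify similar enrichment and good survival in both lines.

The G2 dishes must be lysed on ice straight from the block. Knockouts can enter mitosis sooner after washout, so any pause spoils the comparison. She should equalize protein, compare genotypes within each condition, and blot the same fractions for total RhoA and phosphorylated and total myosin light chain.

Support for a G2-specific rise is still narrow, so she should also try rescuing rounding with Y-27632 in cells that were never arrested.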